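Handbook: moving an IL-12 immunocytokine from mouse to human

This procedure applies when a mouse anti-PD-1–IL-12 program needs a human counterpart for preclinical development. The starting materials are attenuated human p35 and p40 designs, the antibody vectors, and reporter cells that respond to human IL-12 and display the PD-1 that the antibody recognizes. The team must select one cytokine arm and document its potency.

1. Choose the human p40 design that binds cells poorly. As in mouse, anti-PD-1 makes it much more potent on PD-1-positive reporters, whereas the attenuated p35 design that keeps its cell binding gains virtually nothing.

2. If you introduce new substitutions, compare them with wild type by flow cytometry on cells bearing both receptor chains. Leave off anti-PD-1, which conceals binding defects, and try weak binders that still signal first.

3. Titrate targeted and matched irrelevant-antibody fusions up to active doses, because good binding of the finished fusion doesn't demonstrate restored activity. Nominate the construct once targeting clearly increases its potency.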